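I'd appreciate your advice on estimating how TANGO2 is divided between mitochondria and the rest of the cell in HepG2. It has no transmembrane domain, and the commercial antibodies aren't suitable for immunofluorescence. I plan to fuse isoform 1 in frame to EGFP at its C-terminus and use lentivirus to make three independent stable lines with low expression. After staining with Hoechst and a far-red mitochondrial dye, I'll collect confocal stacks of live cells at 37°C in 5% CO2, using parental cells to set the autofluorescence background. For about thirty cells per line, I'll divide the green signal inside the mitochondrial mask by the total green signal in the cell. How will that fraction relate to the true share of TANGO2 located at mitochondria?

Your measurement follows EGFP, which stays fluorescent if it is cut from its partner. Free EGFP would spread through the cytosol and nucleus, adding mainly to the denominator and lowering the mitochondrial fraction. However, the error scales with the amount cleaved. As a rough illustration, 5% free tag would turn a reading of 60% into about 57 to 58%. A substantial error would need a large, persistent cleaved pool, and nothing here suggests one. In-frame EGFP fusions usually remain largely intact, and the routine anti-GFP blot used to validate stable lines would show a conspicuous exception as a band near 27 kDa beside the roughly 58 kDa fusion.

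Your fraction should therefore be a reasonable approximation of the mitochondrial share of isoform 1. Low expression limits saturation of binding sites, live imaging avoids losing soluble protein during permeabilisation, and whole-cell stacks with background subtraction give you the appropriate total.

Its precision is that of a confocal mask, which includes some adjacent cytosol and misses some blurred mitochondrial light. The cytosolic contribution makes the value read high when the true share is small, so keep the threshold consistent and give the fraction of cell volume covered by the mask as the baseline for an evenly distributed protein. Report the mean and spread of the three line averages as the approximate share of tagged TANGO2 at mitochondria.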